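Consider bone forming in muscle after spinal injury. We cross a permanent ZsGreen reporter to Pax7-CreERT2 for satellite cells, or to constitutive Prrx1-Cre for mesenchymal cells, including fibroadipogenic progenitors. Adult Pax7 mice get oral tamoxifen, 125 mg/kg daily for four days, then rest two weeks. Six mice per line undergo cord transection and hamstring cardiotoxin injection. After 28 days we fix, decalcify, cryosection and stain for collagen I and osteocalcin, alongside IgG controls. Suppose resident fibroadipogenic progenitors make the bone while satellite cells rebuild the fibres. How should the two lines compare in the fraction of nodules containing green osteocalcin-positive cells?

The comparison depends first on which cells inherit the label. Pax7-CreERT2 marks satellite cells during tamoxifen exposure. Lingering drug could label other cells after injury, or affect bone through oestrogen receptors, but little should remain after two weeks. Misattribution would also require fibroadipogenic progenitors to express Pax7 appreciably, which is unlikely. Prrx1-Cre labels limb mesenchyme broadly, including periosteum, while largely sparing the somite-derived muscle lineage. That breadth limits how precisely the source can be named without changing the predicted contrast.

Cardiotoxin destroys fibres and recruits macrophages, which may engulf green debris, and bright regenerated fibres will lie against the nodules. Because one cell can make a nodule positive, occasional false scores are possible. However, engulfed protein is not a heritable label, and requiring a nucleated, osteocalcin-positive cell on or within the collagen I matrix should exclude most such cases.

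Processing could also hide the signal, since strong acid removes fluorescence along with mineral. ZsGreen ordinarily survives formaldehyde, neutral EDTA and cryosectioning well above tissue autofluorescence, and green fibres in the Pax7 sections will confirm its preservation.

Nearly all nodules in Prrx1 mice should therefore contain green osteocalcin-positive cells, compared with none or almost none in Pax7 mice. Prrx1 sections should show green osteoblasts, osteocytes and interstitial cells among largely unlabelled fibres, while Pax7 sections should show green regenerated fibres around unlabelled bone.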